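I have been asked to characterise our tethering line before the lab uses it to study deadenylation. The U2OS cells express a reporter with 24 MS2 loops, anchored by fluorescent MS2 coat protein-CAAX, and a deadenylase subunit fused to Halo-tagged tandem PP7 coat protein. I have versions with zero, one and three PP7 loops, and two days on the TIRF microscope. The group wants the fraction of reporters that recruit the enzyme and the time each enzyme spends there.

The natural first move is to take a frame every 10 to 15 s to spare the dye, then close gaps in the tracks, since a 1 nM Kd suggests minutes of binding. But in these cells tandem PP7 coat protein averages only about 3.6 s on a loop, which is then reoccupied. I would miss most visits and stitch the rest into long events that never happened. Insisting on unbroken colocalisation would instead discard good reporters. I need two acquisitions.

For dwell, I will use the one-loop line, because visits overlap on three loops. I will label with about 1 nM Halo ligand and take 100 ms exposures every 0.3 s, adjusting after a pilot to keep the interval within a tenth of the mean dwell. I will segment traces into on and off states with minimal bridging, then fit the on-times, allowing for the detection limit and truncated tracks. Off times depend on labelling and free protein, so they will not give me affinity.

Next I must establish why spots vanish. I will vary laser power over about eightfold and order a loop mutant with roughly tenfold weaker affinity. If power hardly matters, the mutant shortens visits and the RNA stays visible, I will call it dissociation, although a little bleaching may contribute.

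For recruitment, I will use about 100 nM far-red ligand, exposing protein for 500 ms and RNA for 300 ms, every 2 s for 5 min. One colocalisation of at least 8 s makes an mRNA positive, and I will report cells with more than 15 mRNAs. I expect almost none without loops, about half with one and about four fifths with three. Those fractions do not describe time occupied. The 8 s rule drops about nine visits in ten, so it stays out of my dwell fit.

Our fusion may differ from the plain coat protein, so I will quote its own measured dwell.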